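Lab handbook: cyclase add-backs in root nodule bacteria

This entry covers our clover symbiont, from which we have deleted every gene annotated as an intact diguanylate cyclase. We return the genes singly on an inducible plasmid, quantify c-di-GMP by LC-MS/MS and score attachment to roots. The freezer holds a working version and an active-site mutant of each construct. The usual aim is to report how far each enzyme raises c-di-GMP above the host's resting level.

1. Grow wild type with empty vector alongside the deletion strain carrying empty vector (E), active enzyme (A) or inactive enzyme (I). Match inducer, antibiotics and growth phase, since each can shift the pool.

2. Use E as the baseline. This choice matters most. A dead cyclase can drive c-di-GMP below detection in a deletion strain that otherwise holds nearly wild-type amounts. It might disrupt remaining cyclase dimers or stimulate degradation. Tight replicates, good expression and the lack of a phosphodiesterase domain exclude neither.

3. Report A − E as the net effect of expression and I − E as the dead protein's effect. A − I tests dependence on catalysis but can exaggerate the rise. Score attachment in the same four strains, because inactive proteins can produce phenotypes.

4. Record nondetects as upper bounds. If only I falls below the detection limit L, the reduction is at least E/L-fold, which may be modest. If E is missing, report production by the enzyme and an undetermined baseline.

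5. If E is measurable, inspect cyclase pseudogenes for complete catalytic domains beyond the stop or frameshift, and for nearby start codons. Restart or readthrough can yield working enzyme from genes we never deleted.

6. Express each candidate through to its intact ortholog's stop codon, tagging both ends to reveal fragments. Compare c-di-GMP with empty vector and a construct lacking the catalytic domain.

7. Delete positive candidates from the deletion strain and compare with the immediate parent, because overexpression shows only capability.

8. Confirm with a riboswitch reporter across times and conditions, since a pool can appear in one setting alone. Where E is undetectable, report no detectable accumulation under those conditions and give L.

Evidence for suppression and pseudogene activity is narrow, and results differ among labs. Let these controls show whether either occurs in our symbiont.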